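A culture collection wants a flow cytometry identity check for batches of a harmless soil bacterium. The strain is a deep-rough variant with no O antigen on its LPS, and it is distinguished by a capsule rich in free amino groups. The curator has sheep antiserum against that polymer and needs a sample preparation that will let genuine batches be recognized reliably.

Only capsule still attached at acquisition contributes specific fluorescence. Roughly, signal is proportional to capsule amount × fraction retained × fraction recognizable.

Live staining protects the last factor, but retention can be low and unpredictable. Formaldehyde probably raises retention by bridging amino groups, while polyclonal recognition can survive. Because detached material is discarded, bridging must precede washing.

Therefore, pellet gently once, shake overnight at room temperature in PBS with 0.5% formalin, and then wash and stain. Transfer to this organism is unproven, so check for higher, more repeatable signals than live aliquots give, with polymer-negative cells remaining unstained.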